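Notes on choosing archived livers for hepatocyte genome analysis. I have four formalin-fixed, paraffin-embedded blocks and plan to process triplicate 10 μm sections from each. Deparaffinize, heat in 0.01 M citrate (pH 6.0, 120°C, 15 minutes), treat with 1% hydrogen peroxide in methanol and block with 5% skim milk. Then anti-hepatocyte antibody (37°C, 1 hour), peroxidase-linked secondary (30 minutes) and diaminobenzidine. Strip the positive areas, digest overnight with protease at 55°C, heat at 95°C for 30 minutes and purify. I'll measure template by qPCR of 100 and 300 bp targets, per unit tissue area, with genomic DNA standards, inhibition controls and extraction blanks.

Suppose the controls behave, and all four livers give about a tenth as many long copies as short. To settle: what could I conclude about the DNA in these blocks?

The qPCR responds to stretches of DNA that a polymerase can copy from end to end. Breaks, abasic sites and blocking adducts all remove template, whenever they arose. If lesions are random, a tenfold loss over an extra 200 bases implies roughly one per 90 bases. Formalin fixation and storage can do that, but this DNA has also been through immunostaining.

The main concern is antigen retrieval. At 120°C and pH 6, DNA denatures and loses purines far faster than under mild, neutral conditions, and the resulting abasic sites block copying or become breaks. As a rough estimate, 15 minutes could introduce a lesion every few tens to few hundreds of bases, which is enough to explain much or all of the result. Heat also reverses some formaldehyde adducts, but that cannot restore a broken strand. Peroxide and the diaminobenzidine reaction may add oxidative damage, while the later 95°C step is probably a smaller contributor.

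If the blocks held long, readily amplifiable DNA, this procedure could therefore still give four similarly poor ratios. Their agreement is as consistent with a shared treatment as with a shared storage history. The controls cannot separate these explanations: they address amplification efficiency, inhibition and contamination, and none is tissue DNA spared the staining.

The supportable conclusion is that DNA recovered after this workflow has about a tenth as many amplifiable 300 bp targets as 100 bp targets. The DNA in the blocks is probably better, by an unknown margin, and no block should be rejected on this evidence. Adjacent sections should be extracted unstained, after retrieval alone and after full staining, comparing both the ratio and copies per area. If the unstained sections are better, gentler retrieval or dissection guided by a neighbouring stained section would preserve more template.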